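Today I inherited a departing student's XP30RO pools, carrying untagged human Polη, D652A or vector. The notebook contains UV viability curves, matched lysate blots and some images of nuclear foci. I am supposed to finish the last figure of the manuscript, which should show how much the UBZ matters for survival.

My instinct is to skip deletions, because one substitution seems cleaner. But UBZ point mutants can build up poorly on chromatin and rescue much worse than nuclear-targeted Polη with the whole domain gone. Repeating these curves could just give me a more precise overestimate.

So I need residues 1–511 plus a C-terminal nuclear localization signal. That sacrifices PIP2, making a full-length PIP2 mutant the fair comparator. PCNA binding might also cover for the UBZ, so I'll see whether the truncation with PIP1 and PIP3 mutated rescues less than a full-length triple mutant.

The images won't settle anything, since PIP2 mutants protect without foci. I'll detergent-extract every pool, irradiated or not, release chromatin with micrococcal nuclease and blot all fractions.

If D652A is low on chromatin and trails the truncation, lost binding doesn't explain the gap, because both have lost it. I'll then plot (PIP2 mutant − truncation)/(wild type − vector), using doses for 37% survival at comparable expression. My legend must admit that RAD18-binding, REV1-binding and regulatory sites went too.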